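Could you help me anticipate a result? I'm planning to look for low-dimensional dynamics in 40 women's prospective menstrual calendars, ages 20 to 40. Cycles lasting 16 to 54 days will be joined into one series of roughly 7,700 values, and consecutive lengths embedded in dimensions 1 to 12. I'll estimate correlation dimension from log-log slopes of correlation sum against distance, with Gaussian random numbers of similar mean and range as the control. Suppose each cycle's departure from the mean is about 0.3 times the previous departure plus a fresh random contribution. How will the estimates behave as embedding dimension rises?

Correlation dimension was developed for long, finely measured records from a single stationary system, so it is worth checking where your calendars differ.

The method assumes that points are close because of geometry, and strongly correlated noise can fake a low dimension by keeping successive points together. That needs long memory, though. Your correlation falls from 0.3 to 0.09 to 0.03 over three cycles, and 91% of each cycle's variance is fresh. The cloud is mildly stretched but fills every embedding direction.

It also assumes continuous distances, whereas calendars give whole days. Exact ties make the correlation sum flat below one day and stepped just above it, so slopes fitted there are meaningless. With a standard deviation of roughly three to five days, you can fit across radii above the first steps. Round your Gaussian control and match its standard deviation so that it shares this limitation.

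Finally, you are joining 40 women. At dimension 12, only about 430 vectors, under 6%, cross a join. Large differences between women could lower the slopes through clustering, but the common process you describe would not produce that.

Expect the estimates to keep rising with embedding dimension, without a low plateau, close to or slightly below the Gaussian control. They should start near the embedding dimension and fall increasingly short of it, reaching very roughly 7 to 10 at dimension 12, depending on your fitting range. The control will bend too, because 7,700 points sample high dimensions sparsely. That shared bending is no evidence of low-dimensional dynamics.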